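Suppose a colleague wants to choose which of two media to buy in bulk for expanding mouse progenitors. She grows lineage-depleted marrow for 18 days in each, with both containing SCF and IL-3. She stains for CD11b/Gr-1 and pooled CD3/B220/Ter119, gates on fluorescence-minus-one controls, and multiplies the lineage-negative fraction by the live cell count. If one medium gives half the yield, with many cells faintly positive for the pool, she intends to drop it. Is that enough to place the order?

No, because both yields depend on a gate that may be wrong. By 18 days, mast cells can dominate such cultures, and they can bind antibodies nonspecifically. Her fluorescence-minus-one (FMO) controls cannot reveal binding by omitted antibodies, so the dim cells may be lineage-negative cells that she has subtracted. The error need not be equal in the two media.

For each medium, she should repeat the stain with an extra, identically treated tube. It should contain the whole panel, except that the pool is replaced by controls matched for isotype, fluorochrome and concentration. Wherever it stains above the FMO, she should gate above its dim population. Fresh marrow positives must still clear that gate, as it can lose dim true staining and isotypes are imperfect matches for stickiness.

She also needs FcεR1α in its own channel, so that mast cells restored to the lineage-negative count aren't taken for progenitors. She should hold the order, recalculate FcεR1α-positive and FcεR1α-negative yields separately, and compare the media on lineage-negative, FcεR1α-negative cells.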